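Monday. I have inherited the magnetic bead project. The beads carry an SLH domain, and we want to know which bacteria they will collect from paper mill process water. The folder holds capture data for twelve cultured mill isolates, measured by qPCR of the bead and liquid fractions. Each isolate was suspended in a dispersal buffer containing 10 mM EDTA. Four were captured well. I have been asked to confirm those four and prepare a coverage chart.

First I must repeat the capture without EDTA for all twelve isolates, each beside a treated portion of the same culture. Confirming only the four successes would never reveal a missed binder. Cells in the process water won't have been through our dispersal buffer, which can loosen S-layers and release lipopolysaccharide. Those outer layers are just what a bead touches.

I'm tempted to skip the Gram-negatives because they shouldn't have the familiar SLH ligand, but their surfaces could offer another. They stay in.

For each portion, I'll divide bead-associated copies by total recovered copies. Background will come from beads bearing a binding-site mutant, once I know it fails on the native host. I'll also look for whole cells on the beads, since qPCR counts DNA in debris too.

The chart will follow untreated capture, including isolates that EDTA turns negative. The eight apparent failures remain open until both portions come back at background. I know of only limited microscopy support for this concern, so I can't predict whether any will change category.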